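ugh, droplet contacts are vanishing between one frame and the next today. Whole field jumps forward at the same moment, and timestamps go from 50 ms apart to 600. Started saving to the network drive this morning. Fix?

You're almost certainly dropping frames while the network write stalls. A 600 ms gap means eleven missing frames, enough to hide an ordinary rearrangement.

1. Save to a local SSD, outside any synced folder, and copy the files over after the session. For short movies, acquire straight to RAM.
2. Record a test at your usual movie length and plot the timestamp differences. They should all sit near 50 ms.
3. If gaps remain, enlarge the acquisition buffer, save as one stack rather than individual images, and crop the field to reduce the data rate.

Today's movies are still usable between the gaps. Split the tracks wherever the interval exceeds about 75 ms, discard contact changes across those breaks, and exclude the missing time when calculating rearrangement rates.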